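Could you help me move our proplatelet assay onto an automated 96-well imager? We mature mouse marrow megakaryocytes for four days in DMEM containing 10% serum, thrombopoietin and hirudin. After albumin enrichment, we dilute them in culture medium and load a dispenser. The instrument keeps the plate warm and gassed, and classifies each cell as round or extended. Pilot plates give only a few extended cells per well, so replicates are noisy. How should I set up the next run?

The medium in your dispenser puts mature cells straight back into serum. That supports the endomitotic cycling needed during growth, but proplatelets arise almost exclusively in G1. Serum withdrawal appears to keep cells there, giving the imager more events to count.

1. Leave the four-day culture as it is, so that ploidy develops fully.
2. Give the gradient fraction a gentle serum-free wash, suspend it immediately in prewarmed DMEM lacking serum, and dispense. This is the important change. The usual marrow requirement for hirudin does not apply during starvation.
3. Acquire images every hour for a day. Compute 100 × cells with proplatelets / total megakaryocytes.
4. Include complete-medium wells from each of at least three independent harvests, matching thrombopoietin throughout. The benefit rests on one group's work and others report mixed outcomes, so establish it on your own plates.
5. Export raw counts and viability, because lost round cells can mimic improvement. Stain some wells to verify that the classifier is detecting beaded, tubulin-rich extensions.

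If you later screen stimulants, retain serum wells, as starvation could mask their effects.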